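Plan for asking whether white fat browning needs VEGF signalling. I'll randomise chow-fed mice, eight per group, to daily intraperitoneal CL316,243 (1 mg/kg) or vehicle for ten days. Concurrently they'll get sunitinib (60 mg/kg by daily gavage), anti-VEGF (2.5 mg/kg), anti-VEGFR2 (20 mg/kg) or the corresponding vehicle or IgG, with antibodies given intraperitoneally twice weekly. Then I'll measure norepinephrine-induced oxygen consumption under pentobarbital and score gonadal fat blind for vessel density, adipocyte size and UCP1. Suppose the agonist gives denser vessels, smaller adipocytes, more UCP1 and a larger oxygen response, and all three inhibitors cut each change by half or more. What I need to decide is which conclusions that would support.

Sunitinib alone would be weak evidence, since it also inhibits PDGF receptors, KIT and other kinases. Could its effect simply be off-target toxicity? That would not explain why two antibodies, one against the ligand and one against the receptor, do the same thing relative to IgG. The activity all three share is VEGF blockade. Each inhibitor also has a group without agonist, so I can separate a smaller induction from a shifted baseline by testing the interaction.

The histology measures browning directly in gonadal fat. Oxygen consumption is a whole-animal measure that includes classical brown fat, so it describes overall thermogenic capacity. Since blockade is systemic, the result identifies the pathway, leaving open which cells respond and whether the new vessels themselves drive browning.

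I would conclude that VEGF signalling through VEGFR2 is needed for the full angiogenic and browning response of gonadal fat to CL316,243, including smaller adipocytes and UCP1 induction, and for the full accompanying rise in norepinephrine-stimulated thermogenesis.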